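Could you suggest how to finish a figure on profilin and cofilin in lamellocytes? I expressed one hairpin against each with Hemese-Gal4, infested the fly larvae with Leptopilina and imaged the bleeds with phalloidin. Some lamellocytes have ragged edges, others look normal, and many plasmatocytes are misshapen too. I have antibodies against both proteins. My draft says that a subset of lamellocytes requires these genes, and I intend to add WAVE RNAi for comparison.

Written now, the figure could present uneven driver coverage as a biological subset. Hemese-Gal4 skips about a fifth of circulating hemocytes and most of the lymph gland, so your normal cells may never have expressed the hairpin. It also acts in plasmatocytes, which leaves open an indirect cause for the ragged ones.

Redo the crosses with Tep4-Gal4 carrying UAS-Lifeact-GFP, adding a second hairpin for each gene. Its reputation as a progenitor line hides the fact that it drives lamellocyte expression more strongly than atilla-Gal4 while leaving plasmatocytes alone. Drop the WAVE comparison, because removing WAVE or Arp2/3 does not deform lamellocytes. Use frl, Rac2 or Cdc42 RNAi for a stellate standard, alongside luciferase RNAi.

Depletion of your two proteins cannot be assumed, so use those antibodies. Look for nearly blank lamellocytes next to bright plasmatocytes, with Atilla and GFP unchanged. Then plot area and 4π × area / perimeter² from third instars only. Should lamellocyte counts drop, try msnF9-Gal4 to bypass a possible requirement in progenitors.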